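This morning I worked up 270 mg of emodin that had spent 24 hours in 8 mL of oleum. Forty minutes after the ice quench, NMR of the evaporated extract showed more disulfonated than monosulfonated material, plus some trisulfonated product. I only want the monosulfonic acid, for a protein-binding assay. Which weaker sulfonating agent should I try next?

Keep the oleum, and keep this batch. Sulfonation reverses after the quench, so your spectrum is only a snapshot. Stir the whole crude, unneutralized, in acetonitrile/hexane at room temperature. Within about three hours, both di- and trisulfonated emodin lose their extra groups and converge on one monosulfonic acid. No disulfonated isomer lingers, even without heating. Check by NMR at one and three hours with an internal standard, sampling both layers and any solid. Once the polysulfonated signals vanish, purify on silica with 10:1 ethyl acetate/ethanol.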